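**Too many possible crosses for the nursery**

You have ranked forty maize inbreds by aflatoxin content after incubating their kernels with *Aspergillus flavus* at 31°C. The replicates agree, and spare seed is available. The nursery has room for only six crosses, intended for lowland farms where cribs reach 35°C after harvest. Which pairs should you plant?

Most people would pair the inbreds with the least toxin. However, living kernels that resist at 31°C can become as contaminated as susceptible ones at 35°C, where the fungus still makes abundant aflatoxin. All six crosses could inherit that weakness.

Before pairing anything, retest every finalist at both temperatures concurrently, using intact, viable kernels, replicates, and resistant and susceptible checks. Cross those whose higher mean toxin level is lowest. Keep the hot results even if the checks converge. How often resistance fails is unknown, so each parent needs its own test.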